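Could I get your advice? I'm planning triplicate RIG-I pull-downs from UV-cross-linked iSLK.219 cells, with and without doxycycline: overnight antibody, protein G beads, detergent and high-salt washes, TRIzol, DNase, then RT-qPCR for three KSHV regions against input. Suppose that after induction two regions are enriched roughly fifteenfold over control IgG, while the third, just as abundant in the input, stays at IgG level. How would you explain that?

The first thing I'd ask is whether the signal is really RNA. Induced cells replicate the viral genome to high copy number, and qPCR would readily amplify any that came through. But that DNA would have to survive detergent and high-salt washes, escape the TRIzol separation and then resist DNase. It would also have to favour the RIG-I beads fifteenfold over IgG, and do so at only two of three sites. All three regions lie on the same genome, so carried-over DNA should contribute about equally to each. With the third sitting at IgG level, DNA can't reasonably account for the other two.

Could it just be that there is so much viral RNA after induction? That doesn't fit either. General stickiness should show up on the IgG beads, and recovery driven by abundance would bring down the third region too, since it is just as plentiful in the input. Primer efficiency largely cancels because you compare each amplicon with itself across input, IgG and RIG-I samples.

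That leaves something about the RNAs themselves. RIG-I favours base-paired RNA with an exposed 5′ triphosphate or diphosphate, so differences in structure, end chemistry or accessibility are plausible reasons, although your amplicons won't identify the feature or the exact contact site.

Provided the pattern holds across your triplicates, I'd explain it as selective binding: during reactivation, RIG-I associates with RNAs from those two KSHV regions and not detectably with RNA from the third.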